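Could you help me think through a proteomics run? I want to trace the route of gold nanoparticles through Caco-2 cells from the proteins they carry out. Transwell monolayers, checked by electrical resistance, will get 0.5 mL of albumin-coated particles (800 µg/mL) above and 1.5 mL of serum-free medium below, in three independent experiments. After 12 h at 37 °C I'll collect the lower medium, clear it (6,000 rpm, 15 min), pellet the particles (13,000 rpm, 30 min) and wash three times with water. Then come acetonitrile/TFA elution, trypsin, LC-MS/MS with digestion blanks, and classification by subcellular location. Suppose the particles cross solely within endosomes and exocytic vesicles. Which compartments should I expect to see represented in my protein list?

The list depends on how much protein the particles carry out compared with how much they meet afterwards. The dose is 400 µg of gold. If roughly 0.1 to 1% crosses a tight monolayer, only 0.4 to 4 µg arrives below. For particles a few tens of nanometres across, that offers room for roughly 10 to 200 ng of protein, with some space already occupied by albumin.

Meanwhile, the monolayer contains several hundred micrograms of protein. Release of just 1% through secretion, shedding and cell turnover over 12 hours would supply several micrograms without necessarily lowering resistance. This background probably exceeds the particles' capacity tenfold or more. Emerging particles sit in it for hours, while adsorption and exchange begin within minutes. Some tightly bound proteins from the route may survive, but water washes will also preserve tightly bound proteins acquired after exit.

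The isolation adds a second source. In a typical microcentrifuge, the spins correspond to roughly 3,000 and 16,000 g. Large extracellular vesicles, organelle fragments and aggregates can survive the first, then pellet with the gold in the second and in every wash. Even a few percent of the released protein would rival the entire corona. Digestion blanks reveal neither source.

Even with strictly vesicular transport, the list should therefore span many compartments: cytosol, cytoskeleton, plasma membrane and secreted proteins, along with nuclear, ribosomal, mitochondrial and ER proteins. Endosomal and exocytic proteins will probably be a minority, and shed vesicles carry those too. Classification by location would not trace the route, and mitochondrial or nuclear hits would not show visits to those organelles.

The essential comparison is basolateral medium from particle-free monolayers, processed identically both alone and after incubation with a matched amount of coated gold. Proteins enriched above both controls become candidates for testing by imaging or trafficking perturbations.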